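When recognition depends on one characteristic shape, the same thing in another shape goes uncounted. Scabies checklists, for example, list mites, eggs and fecal pellets. Scraping cuts mites into pieces and hatching leaves shell fragments, so a reader can search an entire slide, see these remains, and still mark it negative.

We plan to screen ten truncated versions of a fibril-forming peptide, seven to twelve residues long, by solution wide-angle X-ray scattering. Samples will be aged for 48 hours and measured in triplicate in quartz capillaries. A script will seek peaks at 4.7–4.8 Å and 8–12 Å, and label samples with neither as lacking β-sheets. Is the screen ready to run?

The script applies fixed categories to varied material. Whatever falls outside such categories is reported as nothing, however often the search is repeated.

- The checklist corresponds to the two search windows.
- Whole mites correspond to conventionally packed sheets.
- Fragments correspond to sheets with unfamiliar spacings.

The screen could therefore undercount sheet formers. The match has a limit: adding fragments improves the checklist, but adding a window cannot fix the script, because an unfamiliar peak might come from another conformation.

Revise the plan before running it. β-sheet fibrils can show no 4.8 Å reflection, and a peak near 6 Å may be their stacking distance, although it misses both windows. Have the script list every peak and mark negatives as unresolved. Examine those by infrared in D₂O after removing trifluoroacetate, matching concentration, acidity, counterion and age, and by cryo-electron microscopy. Where a strong, narrow 1620 cm⁻¹ band accompanies fibrils, record differently packed β-sheets and leave the stacking assignment provisional.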